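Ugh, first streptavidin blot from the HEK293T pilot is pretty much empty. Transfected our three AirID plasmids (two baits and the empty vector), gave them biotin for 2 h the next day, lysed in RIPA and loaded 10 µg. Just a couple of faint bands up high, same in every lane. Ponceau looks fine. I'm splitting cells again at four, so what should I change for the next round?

My best bet is that 2 h was too short, since AirID is much slower than TurboID. Next round, use 50 µM biotin overnight (16 to 24 h), and confirm expression. Your faint bands are probably the endogenous biotinylated carboxylases at about 75 and 130 kDa, so the detection works, though perhaps weakly.

Before four, start a tag blot on the leftover lysate if you can. The result needn't hold up the split.

- If the fusions are there, labelling time is the likely problem. Seed enough wells for no added biotin, 6 h and overnight with each construct, plus an untransfected control.
- If they're weak or missing, look at transfection. Aim for 70 to 80% confluence and include a GFP well. If only the baits are missing, check the reading frames and the RIPA pellet.
- If the carboxylase bands stay faint, improve detection. Load 20 to 30 µg and use fresh streptavidin-HRP in 3% BSA, since milk contains biotin.

Success usually looks like a band at each fusion's size plus a smear. If the empty vector expresses free AirID, judge that lane by the smear, since the unfused enzyme may show no band of its own even when active.

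If the fusions express but overnight labelling still gives nothing, make fresh biotin and sequence the ligase. A borrowed TurboID plasmid, labelled for 30 min, makes a good positive control for everything else.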